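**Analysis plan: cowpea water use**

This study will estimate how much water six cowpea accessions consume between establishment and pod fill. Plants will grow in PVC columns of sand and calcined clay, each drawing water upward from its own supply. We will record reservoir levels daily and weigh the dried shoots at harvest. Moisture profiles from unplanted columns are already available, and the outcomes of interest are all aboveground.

The primary analysis will use only polyethylene-lined columns, with liners open at the base. Although we need no roots, bare pipes can stunt soybean and restrict its rooting depth, and a similar response would bias our estimates. Support comes from a single soybean system, so cowpea may differ. Unlined columns will qualify only if a replicated comparison shows equivalent shoot mass and rooting depth.

The clay product must first carry cowpea to healthy maturity. Our moisture profiles cannot establish its suitability, because a mix that wicks properly may still cause necrosis or kill plants.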